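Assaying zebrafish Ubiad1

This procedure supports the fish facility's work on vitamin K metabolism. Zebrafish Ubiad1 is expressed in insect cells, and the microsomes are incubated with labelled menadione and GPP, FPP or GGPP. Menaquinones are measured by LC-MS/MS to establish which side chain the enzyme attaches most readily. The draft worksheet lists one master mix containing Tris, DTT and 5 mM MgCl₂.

One magnesium concentration for three donors could skew the ranking. With human UBIAD1 microsomes, supplementation inhibits GGPP use but enhances GPP and FPP use.

1. Test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, because the fish enzyme's response cannot be assumed.
2. Scan pH as well, since even results for the human enzyme vary among laboratories and preparations.
3. Supplement only reactions that gain, to avoid sacrificing signal.
4. Rank donors under both common and individually optimal conditions, stating magnesium, so that buffer effects remain visible.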